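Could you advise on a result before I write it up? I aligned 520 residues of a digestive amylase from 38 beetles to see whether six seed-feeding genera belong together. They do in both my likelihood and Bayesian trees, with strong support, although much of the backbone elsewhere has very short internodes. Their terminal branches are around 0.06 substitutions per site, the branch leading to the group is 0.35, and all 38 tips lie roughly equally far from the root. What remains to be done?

You can proceed with the ordinary checks. Short terminals in a strongly supported group deserve suspicion when its members have changed less than everything else and are joined by a tiny stem. Faster lineages may then have attracted each other, leaving the slow ones together on ancestral resemblance alone.

Your stem, however, is about six times the length of the terminals, and it brings these genera as far from the root as the other beetles. They have changed as much as the rest, and most of that change is shared. A special investigation of divergence ranks is unnecessary.

Inspect the alignment and confirm that you have orthologs, since amylase genes often duplicate. Test for unusual amino acid composition. Then rerun the tree with another well-fitting model, with doubtful columns trimmed, and with a different selection of outgroups. If the six genera stay together, report them as a well-supported clade in the amylase tree. As with any single gene, seek agreement from another locus before revising the classification.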